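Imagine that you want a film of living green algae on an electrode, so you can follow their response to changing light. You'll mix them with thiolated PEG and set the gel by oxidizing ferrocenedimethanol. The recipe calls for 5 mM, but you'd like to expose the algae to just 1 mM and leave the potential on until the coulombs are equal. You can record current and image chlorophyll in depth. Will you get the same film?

You can't tell from the coulombs. They count electrons, and what you care about is algae that stay put after a wash.

Here is why I insist on that. Put *E. coli* in this system at 1 mM, and you can pass charge for two minutes while building almost no cell-laden layer. Go to 5 mM and the bacteria are trapped strongly. The explanation hasn't been settled. We know that 5 mM traps algae too, but whether they suffer at low concentration is an open question.

So make two films from one culture, first at 5 mM, then at 1 mM to the same charge. Give the cells equal time to settle. Tag 0.1% of the PEG with a dye you can distinguish from chlorophyll, or any empty gel will be invisible. Now rinse and take confocal stacks. How thick is each film, and how much algal signal does it hold?

If both answers match, use your 1 mM. If the dilute film is much poorer, leave the timer alone and put in more mediator.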